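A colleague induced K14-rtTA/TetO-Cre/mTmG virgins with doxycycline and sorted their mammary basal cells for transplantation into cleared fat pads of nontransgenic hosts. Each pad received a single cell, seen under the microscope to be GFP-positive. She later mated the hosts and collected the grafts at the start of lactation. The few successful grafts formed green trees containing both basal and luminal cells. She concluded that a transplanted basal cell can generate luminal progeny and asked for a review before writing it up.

Her conclusion is sound, and the usual graft analysis is appropriate.

Green luminal cells at lactation do call for caution when this driver is used to trace an intact gland. There, resident luminal cells carry an unrecombined reporter, and K14-rtTA/TetO-Cre can activate it during pregnancy without doxycycline. Small clones must then be compared with the background in never-induced mothers before anyone infers ancestry.

Here, each graft began as one cell that was already green. Its descendants inherited a recombined reporter, so later Cre activity could change nothing, and host cells have no reporter to activate. Pregnancy could not have created a newly labeled lineage. She does not need a never-induced pregnancy cohort for this claim and can proceed as follows.

1. Document the basal sorting gates, the purity check and the microscopic inspection, because these establish the identity of the founding cell.
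2. Examine each fat pad as a whole mount. Count a branching GFP-positive tree as a successful graft, and exclude any nonfluorescent ducts as host tissue.
3. Stain sections for K8 and for K14 or smooth muscle actin. Use confocal images to confirm that GFP outlines cells in both layers, since membranes of adjacent cells lie close together.
4. Score ducts and alveoli separately, so that readers can see which structures contain donor-derived luminal cells.
5. Report the number of pads injected, the number with outgrowths and the number containing both lineages, together with the numbers of donors and hosts. Low take rates are expected with single cells.
6. State that basal cells produced luminal cells after transplantation. Keep that qualification, because a cell placed in an empty fat pad can show potential that it does not use in an undisturbed gland.

With those routine details included, the result is ready to write up.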